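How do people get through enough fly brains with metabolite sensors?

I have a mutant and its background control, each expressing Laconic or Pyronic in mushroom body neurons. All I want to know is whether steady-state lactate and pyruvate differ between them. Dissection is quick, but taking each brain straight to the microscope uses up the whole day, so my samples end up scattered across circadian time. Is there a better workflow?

You can collect them together and fix them. Although fixation sounds fatal to a metabolite measurement, both sensors still report relative resting differences afterward.

Dissect in PBS with equally short delays, give every brain the same 30 to 45 minutes in ice-cold 4% paraformaldehyde, rinse, and mount identically. Compare background-corrected YFP/CFP per lobe, with one value per brain. A higher ratio means less metabolite.

The evidence is thin, so check that brains bathed in 40 mM lactate before fixation give lower Laconic ratios than PBS controls. Concentrations and flux remain out of reach.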